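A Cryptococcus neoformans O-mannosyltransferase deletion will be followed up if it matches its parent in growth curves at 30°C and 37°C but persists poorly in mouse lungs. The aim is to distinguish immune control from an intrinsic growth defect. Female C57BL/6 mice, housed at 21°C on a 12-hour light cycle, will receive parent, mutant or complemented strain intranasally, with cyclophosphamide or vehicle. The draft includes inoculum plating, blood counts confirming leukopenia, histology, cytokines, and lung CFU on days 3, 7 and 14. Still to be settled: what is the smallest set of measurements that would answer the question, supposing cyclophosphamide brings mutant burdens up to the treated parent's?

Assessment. Rescue by cyclophosphamide indicates immune control only if the drug relieves no other constraint on the mutant. Unequal delivery is one concern, because mannosylation mutants can clump, lodge in the nose and plate as fewer colonies than cells. However, the same suspension enters treated and vehicle mice, so such losses would not explain recovery to parental burdens. Direct drug action is also unpersuasive, since reactive metabolites reaching the lung should, if anything, harm a strain with a weakened wall.

Burdens could converge because the treated parent reaches a ceiling while a slower mutant catches up. Counts on days 3, 7 and 14 would reveal that lag, so all three dates earn their place.

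Temperature is harder to dismiss. The yeast is tested in culture at no more than 37°C, then enters an animal whose core commonly reaches about 38°C during the dark phase. Defective O-mannosylation can make growth fall steeply over the next degree or two. Meanwhile, cytotoxic treatment and heavy infection can reduce activity and cool mice housed at 21°C. A heat-sensitive mutant could therefore fail in vehicle mice and recover in cooler, treated ones without leukocytes being responsible. Complementation and confirmed leukopenia would look identical under either explanation, and neither cytokines nor histology would reliably separate them. This is a plausible risk rather than the expected outcome, but it is exactly the intrinsic defect the study must exclude.

The minimum set is therefore inoculum plating, blood counts and the lung CFU series, with histology and cytokines dropped and two safeguards added. Core temperature is logged through day and night in a subset of infected mice from both treatment arms, and the three strains are compared in culture at the highest sustained temperature recorded. If the mutant still matches its parent there, rescue can be attributed to immune control with good confidence.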